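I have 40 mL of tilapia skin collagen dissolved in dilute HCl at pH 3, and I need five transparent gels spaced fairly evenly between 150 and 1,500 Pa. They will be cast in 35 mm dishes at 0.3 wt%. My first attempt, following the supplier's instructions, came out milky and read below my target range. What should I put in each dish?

Leave out any neutralizing buffer and let EDC and NHS set the collagen. Give your five dishes 22, 37, 53, 77 and 100 mM final EDC, each with exactly one tenth as much NHS by moles and identical salt. That proportion matters most: it yields a steady climb followed by a plateau, while the conventional half as much NHS gives an uneven response. Spend no collagen on 10 mM EDC or less, which cannot gel reliably. The middle three recipes are interpolated from one laboratory's values, so check them by rheometry.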